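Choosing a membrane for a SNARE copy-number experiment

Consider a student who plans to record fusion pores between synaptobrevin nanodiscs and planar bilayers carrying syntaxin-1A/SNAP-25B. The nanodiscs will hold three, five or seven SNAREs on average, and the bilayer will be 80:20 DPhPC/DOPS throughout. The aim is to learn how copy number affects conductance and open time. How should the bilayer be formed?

The appropriate method is conventional painting, in which lipids dissolved in n-decane are brushed across an aperture and allowed to thin.

The choice of method depends on whether the required lipids dissolve. Saturated DPPS does not, a point known from laboratory practice rather than from solubility data. Replacing it with DOPS can alter the behavior of proteins that penetrate membranes. An experiment on chain packing therefore keeps DPPS and forms both test and control bilayers by drying an aqueous suspension over the aperture, rehydrating it and resealing with decane.

The student's mixture contains no DPPS. Although the similar abbreviation invites confusion, DPhPC is a different lipid, with branched chains, and it dissolves readily in decane. DOPS dissolves too, and painting is established for this very 80:20 mixture. Nothing has been substituted for a lipid that the question requires.

The student should dry the DPhPC and DOPS stocks together, dissolve them in decane and paint the aperture. After the usual delivery of t-SNARE liposomes, the three nanodisc preparations can be recorded and compared directly.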